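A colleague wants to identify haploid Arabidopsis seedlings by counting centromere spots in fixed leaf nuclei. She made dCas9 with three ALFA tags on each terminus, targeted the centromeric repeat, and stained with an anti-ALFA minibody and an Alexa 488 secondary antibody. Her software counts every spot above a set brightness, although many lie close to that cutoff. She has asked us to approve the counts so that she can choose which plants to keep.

The counts are not yet a safe basis for discarding plants. Faint centromeres that fall below the cutoff could make a diploid look haploid, and her protein gives only about half the signal available.

She should rebuild it with six ALFA tags on each terminus, separated by five-residue glycine-serine linkers. With minibody and secondary antibody, brightness rises nearly in proportion to tag number between three and twelve in total. Adding short spacers to her present arrays would bring no measurable gain. Nor should she jump to twelve per terminus, which labels more weakly and raises background.

Support for this layout is limited to an abundant plant centromere repeat, so she should confirm the gain herself. She can stain with both proteins at equal concentration, using Atto550-labelled tracrRNA, and divide background-subtracted green intensity by background-subtracted red intensity in 25 to 50 nuclei each.

She should then reset the cutoff against a no-guide slide and recount, including known diploids. Neighbouring centromeres can merge however bright they are, so candidate haploids still need independent confirmation.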